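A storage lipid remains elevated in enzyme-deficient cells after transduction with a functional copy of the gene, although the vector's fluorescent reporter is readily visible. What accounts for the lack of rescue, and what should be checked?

Most likely the cells are making too little active enzyme. Fluorescence shows that the reporter is expressed, but a separate promoter or IRES can work while the gene does not, and a fusion tag or residual 2A peptide can disrupt folding or targeting.

Measure enzyme activity first, comparing transduced, reporter-only and wild-type cells. If it is low, sequence the construct, confirm the isoform and run a western blot. Absent protein calls for fixing the insert or promoter. Inactive or unprocessed protein calls for an untagged version and a check on required partners, such as SUMF1 for sulfatases.

If activity is good, the next possibilities are too few corrected cells or too little time. Count positive cells by flow cytometry, sort or select them, and measure lipid at roughly three, seven and fourteen days, since existing stores can clear slowly.

If storage persists, costain for the enzyme and its organelle, using LAMP1 for lysosomes. Activity against an artificial substrate in lysate can look normal despite mistargeting or a missing activator. Also try lipoprotein-depleted serum, since medium can keep supplying lipid, and confirm any staining result by LC-MS.

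For a soluble lysosomal enzyme, adding uptake-competent recombinant enzyme is a useful control. Clearance points back to the vector, while persistence despite uptake suggests another defect or a problem with the lipid assay.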